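Molecules get help from their surroundings, and when we test them without that help, we underrate them. Consider Bcl-xL, a protein that restrains a calcium-release channel. Biochemists like to cut off its greasy membrane tail. The shortened protein folds well, yet the restraint vanishes, possibly because the tail concentrates or orients it beside the channel.

Now consider Tat, a bacterial machine that exports proteins. Assemble its subunits with phospholipids and an energy supply, and virtually nothing crosses the membrane. The recipe lacks a glycolipid, MPIase, which probably recruits the cargo. The mechanisms differ, but each simplification discards something that the interaction relied on.

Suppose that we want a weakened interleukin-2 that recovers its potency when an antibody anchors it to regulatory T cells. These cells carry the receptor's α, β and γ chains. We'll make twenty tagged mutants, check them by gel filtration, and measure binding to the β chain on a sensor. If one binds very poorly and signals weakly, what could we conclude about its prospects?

Ask what we have discarded. Our counterpart of the tail or the glycolipid is the rest of the receptor, especially α, which grips a different face of the cytokine. We could conclude that the β contact is damaged, but the mutant might still bind cells well. And notice the twist: this time we are hoping for weak binding, so the underestimate makes us accept a doubtful candidate.

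With IL-12, a mutant that binds one chain poorly but still binds cells gains essentially nothing from an antibody, probably because it is tethered already. For interleukin-2, that is a reason to check.

So prioritise mutants that have lost binding to cells bearing the complete receptor. Titrate them without the antibody by flow cytometry, over a range that saturates wild type, and subtract receptor-negative background. Keep poor binders that still signal at high concentrations. Then test rescue itself, comparing targeted and irrelevant-antibody fusions on cells with and without the antigen.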